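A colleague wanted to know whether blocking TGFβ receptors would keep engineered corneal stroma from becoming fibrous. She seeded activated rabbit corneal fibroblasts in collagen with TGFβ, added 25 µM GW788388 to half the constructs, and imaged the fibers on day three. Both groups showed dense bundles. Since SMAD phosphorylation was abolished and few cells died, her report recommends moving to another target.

The report should not reject the target on one concentration. GW788388 can have a U-shaped dose response, curbing remodeling at a few micromolar and losing that effect above roughly 10 µM without toxicity. Another receptor inhibitor, LY2109761, rebounds too, and at high doses drives remodeling through MEK–ERK while SMAD remains blocked. Her two checks would pass in either case.

The most useful revision is to go lower. She should prepare five threefold dilutions starting at her present dose, apply them 90 minutes before TGFβ, and duplicate the series without TGFβ. All constructs need equal DMSO, at most 0.2%.

For each dose, she should divide the drop in fiber signal caused by the drug by the rise caused by TGFβ, then view the points before fitting, since a sigmoid would conceal a reversal. Suppression at lower doses would rescue the target. Extra bundling with the compound alone would show that it stimulates the cells.

These thresholds rest on limited evidence from skin cells, and the mechanism for GW788388 is unconfirmed, so she should also blot for phosphorylated and total ERK.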